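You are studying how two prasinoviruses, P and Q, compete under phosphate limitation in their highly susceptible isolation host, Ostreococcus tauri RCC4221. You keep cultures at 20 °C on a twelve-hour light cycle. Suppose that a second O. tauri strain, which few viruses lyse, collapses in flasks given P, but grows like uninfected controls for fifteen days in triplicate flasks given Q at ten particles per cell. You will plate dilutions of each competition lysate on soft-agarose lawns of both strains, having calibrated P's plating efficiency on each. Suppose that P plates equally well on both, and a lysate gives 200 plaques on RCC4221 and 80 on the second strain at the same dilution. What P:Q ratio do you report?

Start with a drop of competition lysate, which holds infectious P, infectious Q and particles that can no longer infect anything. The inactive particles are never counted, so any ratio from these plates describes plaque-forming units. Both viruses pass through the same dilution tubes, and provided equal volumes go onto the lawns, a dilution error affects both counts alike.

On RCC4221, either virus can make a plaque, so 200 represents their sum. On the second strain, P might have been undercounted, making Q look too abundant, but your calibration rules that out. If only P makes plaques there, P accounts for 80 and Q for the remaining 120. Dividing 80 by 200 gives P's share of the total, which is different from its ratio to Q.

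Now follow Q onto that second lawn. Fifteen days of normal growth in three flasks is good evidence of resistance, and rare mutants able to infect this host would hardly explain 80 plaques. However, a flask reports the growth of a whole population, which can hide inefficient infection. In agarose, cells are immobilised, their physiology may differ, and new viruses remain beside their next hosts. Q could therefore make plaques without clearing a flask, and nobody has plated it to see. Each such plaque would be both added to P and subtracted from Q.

When a Q particle infects a cell held in agarose, its progeny emerge among neighbours that cannot drift away, and a visible hole requires only that small patch to die. The rest of the lawn can grow perfectly well. Would your flasks have detected an infection that succeeds only under those conditions? They need not have, however many you ran.

This makes a disagreement possible without saying how likely it is. Experimental findings supply that part: hosts that few viruses lyse quite often clear on plates despite showing no lysis in liquid. The observations are few, and the actual cause remains unsettled. The error could be large, too. If Q plated there at a quarter of its usual efficiency, your counts would mean 40 P and 160 Q, or 1:4.

Do not report a ratio from these counts yet, since the second lawn may be counting Q as well as P. First plate serial dilutions of pure Q on both strains under the same conditions. The subtraction becomes usable only if Q makes essentially no plaques on the second strain.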